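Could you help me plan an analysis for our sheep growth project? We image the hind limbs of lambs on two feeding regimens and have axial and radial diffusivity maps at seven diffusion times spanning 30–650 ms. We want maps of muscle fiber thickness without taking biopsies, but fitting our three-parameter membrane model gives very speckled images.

Calibrate the free diffusivity D0 in your own lambs before mapping. Fit all three parameters to region-averaged radial curves, divide D0 by mean axial diffusivity above 50 ms, and fix each animal's D0 at the cohort ratio times its axial mean. Then bound the membrane time scale around the regional estimates. Simply substituting axial diffusivity would probably overstate D0 and shrink the diameters. The ratio of about 0.9 in healthy humans may not transfer to sheep. Smoother maps can still be wrong, so check them against the regional free fits.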